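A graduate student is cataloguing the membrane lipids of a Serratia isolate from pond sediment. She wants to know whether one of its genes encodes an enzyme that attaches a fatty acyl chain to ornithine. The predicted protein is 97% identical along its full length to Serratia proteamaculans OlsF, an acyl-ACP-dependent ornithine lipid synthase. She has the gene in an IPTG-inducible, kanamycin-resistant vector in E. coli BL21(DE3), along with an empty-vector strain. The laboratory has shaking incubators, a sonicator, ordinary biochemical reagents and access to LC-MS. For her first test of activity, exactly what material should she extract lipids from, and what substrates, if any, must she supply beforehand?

At 97% identity over the full length, the protein very probably does what OlsF does, so the practical issue is where it will meet its substrates. OlsF first acylates ornithine with a 3-hydroxy fatty acyl chain and then esterifies that hydroxyl with a second chain. The expected product is therefore mainly diacylated ornithine lipid, which will stay in the membranes instead of accumulating in the medium.

The acyl donors are already present in growing E. coli. The acyl-ACP pool is small, but fatty acid synthesis replenishes it continuously, including the 3-hydroxy intermediates. Sonication would dilute that pool and interrupt its renewal, leaving her to supply protein-bound substrates that are not ordinary reagents. Intact cells avoid this difficulty.

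Ornithine supply also looks sufficient. BL21(DE3) makes it on the way to arginine, and although rich medium represses that pathway, very little is needed. A 50 mL culture yields roughly 20 to 40 mg of dry cells, containing a few micromoles of phospholipid. Ornithine lipid at only 0.1% of that would amount to a few nanomoles, whereas LC-MS detects picomoles. Supplementation might raise the yield, but detection should not depend on it.

Background is unlikely to mislead her, because E. coli does not normally make ornithine lipids and the empty-vector strain accounts for unrelated ions. Phosphate starvation is unnecessary because IPTG controls expression here. Some protein may be insoluble, but a modest active fraction working for several hours should suffice.

She should extract whole-cell pellets of the expression and empty-vector strains, grown in LB with kanamycin and induced identically with IPTG at mid-log phase for about four hours. She need supply no substrates. Use a Bligh–Dyer extraction and analyse the organic phase by LC-MS for ornithine lipids specific to the expression strain, with the characteristic m/z 115 fragment in positive mode. I think this is very likely to work.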